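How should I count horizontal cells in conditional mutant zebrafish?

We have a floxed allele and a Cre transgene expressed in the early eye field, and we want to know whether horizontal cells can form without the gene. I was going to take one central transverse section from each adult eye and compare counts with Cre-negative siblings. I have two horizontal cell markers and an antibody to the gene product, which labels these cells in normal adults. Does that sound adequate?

A quick count could tell you that the gene is partly dispensable when it is actually essential. Cells that escape Cre develop with the gene intact, and escape can be regional. In mice, for example, Rx-cre can delete completely in nasal retina and patchily elsewhere, so dorsoventral sections miss the most informative tissue. That observation comes from one colony and does not predict the pattern in your fish, which you must map yourself.

For a cell-autonomous effect, observed loss is about true loss multiplied by the fraction recombined. If half the progenitors recombine, expect an essential gene to cost you only about half the cells.

1. Mark the dorsal side of each eye before removal and write down left or right. You need both to identify nasal retina.
2. Stain oriented wholemounts for the gene product, adding a Cre reporter if you have one. Outline the fully deleted region without reference to where horizontal cells are missing. This step matters most, because it determines where you count.
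3. Choose a section plane that crosses that region. If it is nasal, cut nasotemporally and keep sections at or near the optic nerve head. If deletion is uniform, your original plane is fine.
4. Compare the deleted region with the same region and eccentricity in size-matched siblings. Give mosaic regions their own entries.
5. For totals, flatmount the second eye, count one central and one peripheral field per quadrant, and multiply mean density by retinal area. Keep the quadrant figures, since the total blends deleted and undeleted tissue.
6. Confirm any loss with your second marker, and count subtypes individually where possible. Look for indirect losses of other cell types in all quadrants.
7. Co-stain the remaining horizontal cells for the gene product. Labelled cells escaped deletion, while unlabelled ones show that horizontal cells can persist without the protein.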